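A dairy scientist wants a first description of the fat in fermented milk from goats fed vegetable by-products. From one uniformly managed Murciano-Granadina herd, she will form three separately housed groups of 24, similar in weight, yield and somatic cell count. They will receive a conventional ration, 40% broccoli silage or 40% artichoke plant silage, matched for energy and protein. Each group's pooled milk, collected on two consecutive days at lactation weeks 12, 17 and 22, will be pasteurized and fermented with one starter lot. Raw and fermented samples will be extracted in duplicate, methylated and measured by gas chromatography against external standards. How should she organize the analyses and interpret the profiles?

Milk fatty acids have two main sources. The udder makes the short and medium chains and part of the palmitate, while longer chains come from body reserves and from feed, modified in the rumen. Diet can shift this balance considerably, whereas pasteurization and fermentation usually change it little. Each fermented milk should therefore resemble its raw milk.

She should run samples in randomized order, average the duplicate extractions, and tabulate each acid as a percentage of total fatty acids by diet, week and product. Useful summaries include saturated, monounsaturated and polyunsaturated totals, vaccenic acid, conjugated linoleic acid and the n-6/n-3 ratio. Diets are compared within each week, and each fermented sample is paired with its raw source.

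Could the groups have differed before feeding began? Individual goats do vary, but pooling 24 reduces that variation about fivefold. If individuals vary by roughly 10–20%, two pools would typically differ by only about 3–6% of an acid's value. A much larger gap would need systematic sorting, which is unlikely in matched groups of one breed from a uniformly managed herd.

She can reasonably attribute clear differences that recur at weeks 12, 17 and 22 to the rations, and read shared trends as lactation stage or season. Since the samples repeatedly measure one group per diet, means and ranges are the appropriate summary, and they provide the first description she wants.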